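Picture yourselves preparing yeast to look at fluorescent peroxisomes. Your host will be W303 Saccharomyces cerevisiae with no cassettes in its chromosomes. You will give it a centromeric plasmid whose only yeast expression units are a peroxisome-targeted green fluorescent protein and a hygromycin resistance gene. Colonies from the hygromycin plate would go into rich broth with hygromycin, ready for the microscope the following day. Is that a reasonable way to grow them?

Yes, it is. You may remember a W303 case where plates and broth disagree. Cells carrying a SAT1-flipper at SEF1, a removable resistance cassette with MAL2-driven FLP recombinase, grow on nourseothricin agar but poorly in nourseothricin broth. We keep those clones on selective plates and judge them by PCR.

Now look at what today's cells contain. They have no flipper anywhere, and you are selecting a plasmid with hygromycin. Neither that cassette nor that drug is involved. Pick your colonies straight into hygromycin broth, shake them overnight, and prepare your slides.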